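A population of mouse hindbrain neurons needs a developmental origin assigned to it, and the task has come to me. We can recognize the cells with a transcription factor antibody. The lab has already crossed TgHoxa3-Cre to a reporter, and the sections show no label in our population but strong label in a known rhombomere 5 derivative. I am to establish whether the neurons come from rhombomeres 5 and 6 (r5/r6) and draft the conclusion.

I cannot exclude a territory unless my driver covers all of it. Although TgHoxa3-Cre is called an r5/r6 line, it leaves caudal r6 unrecombined, so an entire population born there could be negative. The bright r5 control cannot expose a gap in a different region. My main test must be MafB-Cre, which covers r5 and the whole of r6.

1. I will cross MafB-Cre, TgHoxa3-Cre and Egr2-Cre (r3 and r5) separately to the same reporter. A nuclear one will be easiest to score against our antibody.

2. I will collect matched embryos when the neurons are specified, for example at E11.5. The caudal edge of the Egr2-Cre r5 stripe gives the r5/r6 border, from which I will measure how far each other domain extends. Seeing label beside the otic vesicle is insufficient. The supporting evidence is thin, and edges may shift with reporter and background, so I need our own map.

3. For every driver and animal, I will divide the number of cells positive for both reporter and marker by all marker-positive cells.

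4. I will read the fractions together. Label from all three drivers indicates r5. Label from MafB-Cre and TgHoxa3-Cre without Egr2-Cre indicates rostral r6. Label from MafB-Cre alone suggests caudal r6. A MafB-Cre negative supports another origin once coverage is verified. Partial labeling could mean mixed origin or mosaic recombination.

5. I will look for late Cre expression in the population, since some differentiated neurons express MafB, as do microglia. If feasible, I will also delete a gene the neurons require with each driver. A caudal r6 population should be affected with MafB-Cre and spared with the other two.

Until we have the additional lines, my draft will say that the neurons do not derive from r5 or rostral r6 and that caudal r6 remains untested.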